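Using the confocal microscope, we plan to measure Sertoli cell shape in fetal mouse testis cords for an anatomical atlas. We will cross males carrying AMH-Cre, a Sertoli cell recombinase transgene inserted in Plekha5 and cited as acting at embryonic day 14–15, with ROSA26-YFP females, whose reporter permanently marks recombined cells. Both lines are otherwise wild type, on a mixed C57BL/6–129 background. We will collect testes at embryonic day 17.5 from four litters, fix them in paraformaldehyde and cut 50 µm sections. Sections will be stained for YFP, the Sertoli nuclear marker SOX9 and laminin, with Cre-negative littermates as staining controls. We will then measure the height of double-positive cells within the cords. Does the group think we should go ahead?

The cited onset of Cre activity is approximate, but collection at day 17.5 leaves about two and a half to three and a half days for recombination and YFP accumulation. An earlier start would simply mark the same cells sooner. A later or incomplete start would leave some Sertoli cells unlabelled, reducing the number available without changing their height. Four litters should supply plenty, and gaps in labelling would make individual outlines easier to follow.

Because the reporter is permanent, even brief Cre expression elsewhere could mark other cells and all their descendants. That would matter if YFP alone defined the population. Here a cell must also have a SOX9-positive nucleus and lie within a laminin-bounded cord, which excludes germ cells and interstitial cells. Cre and the reporter also come from different parents, so activity in the father's germline cannot deliver an already recombined reporter.

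The insertion could disturb Plekha5, and Cre itself is not always harmless. However, the embryos will carry the transgene on only one chromosome, retain a normal maternal Plekha5 allele, and have no floxed gene other than the reporter. Carriers of this driver ordinarily develop normal testes and are fertile. There is no particular reason to expect a few days of expression to distort cell height, and the mixed background should mainly add ordinary variation between animals.

Sectioning will truncate some cells, and neighbouring YFP-positive cells will touch. Still, 50 µm is comparable to a fetal cord's diameter, while Sertoli cells extend inward from its edge, so confocal stacks should contain many complete cells. Laminin marks the base, SOX9 locates each nucleus, and unlabelled germ cells help outline the inward extensions. Fixation shrinkage should be modest and shared across samples, as in any atlas of fixed tissue.

None of these concerns is likely to compromise the height measurements. The cross, collection age and staining suit the anatomical question, and the group can go ahead with reasonable confidence.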